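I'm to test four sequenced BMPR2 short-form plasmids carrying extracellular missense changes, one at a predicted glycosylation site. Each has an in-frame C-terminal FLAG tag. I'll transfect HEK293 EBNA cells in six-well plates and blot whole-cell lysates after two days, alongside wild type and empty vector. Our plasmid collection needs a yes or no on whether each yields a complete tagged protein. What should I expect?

Putting variants into a single specialised stock makes me hesitate, because the stock's talents can be misread as properties of the construct. This line can lend a defective BMPR2 variant normal signalling and surface expression, perhaps by folding it especially well. It may do just that to one of mine.

To mislead me, though, it would have to affect the claim I'm making, which is only that translation reaches the tag. Help with folding cannot supply the missing end of a protein. A tagged band of the right size answers the question whether the receptor works or not.

I expect four bands near the wild-type position, with the glycosylation variant slightly lower if that site normally carries a sugar. I'll run the blot as planned and record which plasmids yield complete tagged protein.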